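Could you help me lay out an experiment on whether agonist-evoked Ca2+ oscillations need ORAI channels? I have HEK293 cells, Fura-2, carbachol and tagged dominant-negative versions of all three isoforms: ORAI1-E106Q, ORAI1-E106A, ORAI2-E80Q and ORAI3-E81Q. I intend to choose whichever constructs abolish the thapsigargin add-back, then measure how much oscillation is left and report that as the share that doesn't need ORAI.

Build the experiment around a zero-entry control in the carbachol recordings. All four constructs essentially abolish the add-back, but they only partly inhibit HEK293 oscillations, with E106Q inhibiting least. Deleting all three isoforms makes oscillations run down, so your leftover share would include ORAI-dependent spikes. These are probably fed by store-operated influx that Fura-2 cannot resolve, although carbachol might instead open a store-independent ORAI route. The following plan detects remaining entry without distinguishing those explanations.

1. Use 10 µM carbachol in 2 mM Ca2+, and make sure that most control cells oscillate.
2. Identify mutant-expressing cells by their tag, and analyse only those in the mutant groups.
3. Record controls and each mutant for 15 minutes, both with and without 5 µM Gd3+. An ORAI1/2/3 triple knockout also serves as a zero-entry reference. Both produce rundown, though I'm not recommending them from any comparison with other ways of verifying block.
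4. Avoid two tempting substitutes. Gd3+ at 1 mM also stops Ca2+ extrusion and sustains spikes without entry. ORAI1 knockout alone leaves ORAI2 and ORAI3, and its effect on HEK293 oscillations is disputed.
5. Check that every group fires an initial spike and that Gd3+ makes controls run down. If either fails, fix the assay before interpreting it.
6. Count spikes over the same late window in all groups. If Gd3+ lowers the count in mutant cells, that construct gives partial block.

Repeat this whenever you change cells, agonist, dose or expression level. E106Q, for example, largely stops carbachol oscillations in HSG salivary cells, much as Ca2+-free buffer does.

Keep the add-back for comparing maximal store-operated entry. For your oscillation claim, describe a construct as a functionally complete block only if its cells run down like Gd3+-treated controls and adding Gd3+ changes nothing further.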